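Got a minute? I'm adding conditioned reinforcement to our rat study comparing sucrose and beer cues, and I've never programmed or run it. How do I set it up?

After conditioning, give the rats two unfamiliar nose-poke holes, one producing their trained cue and the other doing nothing. Counterbalance the active side within groups, and keep the holes covered until testing. I'd run 40 minutes the day after the last conditioning session, with the usual feeding schedule, clean, dry ports and no sucrose or beer.

Program each active poke to give about three seconds of cue. Pokes during the cue should be logged separately without restarting it or queuing another. Timestamp both holes, cue deliveries, port entries and, for lever cues, contacts. Disable the pumps, then test every box by hand, including holding a finger in the beam to confirm that it counts only once.

Plan on about four daily tests for both groups. Food cues commonly work in one session, but an alcohol cue may work only in some later ones, and only in sign-trackers (rats that engage the cue during training). This varies between labs, so check your results by session and tracking style. If your cues are lights or tones, two unfamiliar levers also work and give lower baseline responding.

Analyze active and inactive responses by reward group and session, and report cues earned. Ideally, include an unpaired group for each reward, because rats will work for some stimuli, especially lights, without conditioning. If animals are limited and you trained an unrewarded control cue, have the second hole produce that instead. Keep your training intake records too, since unequal consumption could explain a difference between sucrose and beer cues.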